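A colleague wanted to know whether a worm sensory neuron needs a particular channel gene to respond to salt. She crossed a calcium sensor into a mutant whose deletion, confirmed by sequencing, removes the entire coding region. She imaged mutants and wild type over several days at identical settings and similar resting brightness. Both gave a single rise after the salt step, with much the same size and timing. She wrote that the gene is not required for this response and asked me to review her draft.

Keep the conclusion as written, and report the difference between genotypes with its confidence interval. A surviving response can mislead when the mutation removes only promoter DNA, because the neuron may still make some protein even if the animal behaves abnormally. That situation calls for imaging a true null alongside it. Her deletion removes the whole coding region, so she has already tested a null and needs no further cross for this claim. The ordinary comparison with wild type shows that the neuron can give this salt response without the gene.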